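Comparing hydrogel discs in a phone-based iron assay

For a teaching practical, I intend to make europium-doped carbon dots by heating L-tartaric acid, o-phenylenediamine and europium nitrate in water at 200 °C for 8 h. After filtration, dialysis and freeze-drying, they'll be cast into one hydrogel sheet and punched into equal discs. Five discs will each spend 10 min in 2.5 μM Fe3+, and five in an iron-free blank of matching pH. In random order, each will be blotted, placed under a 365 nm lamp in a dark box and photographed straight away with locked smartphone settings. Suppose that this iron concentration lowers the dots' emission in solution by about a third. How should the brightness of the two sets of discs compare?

Fe3+ should diffuse into the gel and quench the dots much as it does in solution. Small ions travel roughly half a millimetre to a millimetre through a watery gel in ten minutes, although binding slows them, so at least the outer layers will respond.

Could the 365 nm lamp bleach the dots and imitate quenching? That would require appreciable fading, with more of it in the iron discs. Each disc is lit for only seconds before its photograph, which is very little exposure for carbon dots, and the blanks receive the same dose. Random order also spreads any lamp drift across both sets, so bleaching will not account for a difference. A single sheet, matched pH and locked camera settings leave iron as the systematic difference between them.

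The five iron-treated discs should be dimmer on average than the five blanks. Their emission may fall by up to roughly a third, and by less if the iron reaches only some of the embedded dots.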